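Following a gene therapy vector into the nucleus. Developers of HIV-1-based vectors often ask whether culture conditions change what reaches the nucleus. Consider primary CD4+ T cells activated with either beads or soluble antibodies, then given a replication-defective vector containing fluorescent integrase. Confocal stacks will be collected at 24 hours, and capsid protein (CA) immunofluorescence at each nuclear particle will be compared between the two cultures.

Treat the living cells with PF74 and extract them with methanol after fixation. Inside the nucleus, the host protein CPSF6 covers capsids, so ordinary staining makes them seem to have shed CA even while cytoplasmic particles shine. PF74 displaces CPSF6. In HeLa-derived cells, either the drug or methanol restores detection, but SupT1 and activated primary CD4+ T cells require both, for unknown reasons. Evidence for the double requirement goes no further than these cells, and others, including macrophages, must be tested individually.

Begin by trying your antibody with each treatment separately, together and omitted. Verify that the marker tolerates methanol and that PF74 clears CPSF6 from nuclear spots without changing extranuclear CA brightness. Clearance alone is no proof of antibody access.

At 22 hours, add 15 µM PF74, or DMSO to a control, and incubate for two hours at 37°C. Prefer a shorter pulse if you have shown it to be effective. Settle the cells on coated glass without removing the drug, fix in 4% formaldehyde for 15 minutes, and wash. Follow with 10 minutes in ice-cold methanol, a PBS wash, blocking and antibody staining.

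Segment the integrase channel in three dimensions, which retains CA-negative objects. Compare spots per nucleus with the control, since laboratories disagree over whether PF74 makes them disappear. Divide each spot's mean CA intensity by the average of glass-bound particles in the identically stained DMSO sample. Values near 0.5 are expected at the nuclear envelope, because only half of a particle's CA builds the capsid. Nuclear values may pass 1 where capsids cluster, so brightness establishes neither CA per capsid nor intactness.

Finally, PF74 changes the objects it reveals. It can open capsids, expose their DNA and shift them out of nuclear speckles. Determine location, DNA exposure and native CPSF6 binding in cultures that never received it, and examine integrity in those cultures at higher resolution.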